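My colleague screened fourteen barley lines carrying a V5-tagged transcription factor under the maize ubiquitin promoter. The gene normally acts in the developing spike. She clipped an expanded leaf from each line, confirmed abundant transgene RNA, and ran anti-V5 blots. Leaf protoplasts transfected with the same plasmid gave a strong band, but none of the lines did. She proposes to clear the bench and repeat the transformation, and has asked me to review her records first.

The lines should stay, because she has not yet looked where the protein is most likely to be. A transcription factor can be transcribed throughout the plant yet remain undetectable in leaves, apparently through proteasomal degradation, while building up where its native gene is most active. Her control validates the antibody and construct, but transfected cells receive so much plasmid that production can probably outrun removal. Harsher extraction would not bring back protein that the leaf had already destroyed.

I recommend the following work.

1. Locate the peak of native expression using an atlas or qPCR across wild-type organs and stages. Here it will probably be the immature spike. This choice matters most.
2. Sow extra plants and genotype them, since dissected shoots are lost. At the chosen stage, strip off the leaves and collect the young spikes.
3. Run a small trial blot of spikes and leaves from a few lines. Load equal protein, add both tissues from nontransgenic barley, and retain the transfected sample to mark the expected size.
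4. Where RNA is present without protein, make leaf protoplasts from that stable line. Give half 50 µM MG132 and half the same volume of DMSO, and extract at zero, two and four hours. A band that develops only under MG132 supports proteasomal turnover.
5. Rescreen all fourteen lines at one developmental stage in the tissue that gave a specific signal. An empty leaf lane alone is no reason to reject one.
6. Test function by mutant complementation or against an untagged construct, because a readily detected fusion can still have reduced activity.

Support for this approach is qualitative and narrow, and her factor may behave differently, which the trial blot will help show. She should also avoid assuming that the darkest band will produce the strongest phenotype.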